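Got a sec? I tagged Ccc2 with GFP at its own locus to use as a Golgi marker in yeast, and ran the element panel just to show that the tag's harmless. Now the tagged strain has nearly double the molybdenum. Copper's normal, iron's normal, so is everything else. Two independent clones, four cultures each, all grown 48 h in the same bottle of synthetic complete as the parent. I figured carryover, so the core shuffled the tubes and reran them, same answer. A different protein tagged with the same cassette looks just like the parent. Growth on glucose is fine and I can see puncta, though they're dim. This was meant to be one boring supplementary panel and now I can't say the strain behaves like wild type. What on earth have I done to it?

You've probably made Ccc2 slightly defective, through the tag itself or lower expression after replacing its 3′ UTR, and left the cells short of iron. Ccc2 supplies copper to Fet3 for iron uptake, and in older cultures in synthetic medium, weak uptake can raise molybdenum while total iron and copper stay normal. Why is unknown, though extra fermentation may acidify the medium and make molybdate stick to the cell wall. High molybdenum is only a clue, and the main alternative is a mitochondrial defect, which is less likely in two independent clones.

I'd compare the parent, both clones and a ccc2 deletion:

- Spot dilutions on 80 µM BPS, with and without about 100 to 500 µM copper. Poor growth rescued by copper implicates Ccc2. Raised FIT2 or FET3 by qPCR would catch a milder defect.
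- Repeat the panel at mid log and 48 hours, recording OD and medium pH. Include 48 hour cultures with extra iron or copper, where normal molybdenum would support poor iron uptake. A difference only at 48 hours doesn't clear the tag, since growth after glucose runs out demands more iron. Streak on glycerol too, with and without the supplements, to check respiration. Petites will fail either way.
- Add untagged CCC2 on a centromeric plasmid. If molybdenum normalises, it's Ccc2 function. Otherwise, suspect the fusion itself or an effect on a neighbouring gene, and sequence the junctions.

Dim puncta alone mean little, as Ccc2 isn't abundant. If you only need a late Golgi marker, switch to Sec7-GFP, which is brighter and well established. If you keep this strain, report the molybdenum and use low iron growth as your test of function.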